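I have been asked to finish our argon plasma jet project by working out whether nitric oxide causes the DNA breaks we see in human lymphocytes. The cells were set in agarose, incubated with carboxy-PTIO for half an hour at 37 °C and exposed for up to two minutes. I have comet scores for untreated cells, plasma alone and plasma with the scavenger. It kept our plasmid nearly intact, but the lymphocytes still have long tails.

Tails arise from everything that breaks DNA during handling, including my reagents. Carboxy-PTIO alone can give lymphocytes roughly 60% visually scored damage, unchanged by plasma. Plasmid lacks metabolism and nucleases, so it would not warn me. The compound seems harmless in some other cells and assays, so I must check ours. I will incubate unexposed, embedded lymphocytes with it at the same concentration, time and temperature, beside buffer and a positive control. Until those scavenger slides match buffer, I will record nitric oxide's role in cells as undetermined.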